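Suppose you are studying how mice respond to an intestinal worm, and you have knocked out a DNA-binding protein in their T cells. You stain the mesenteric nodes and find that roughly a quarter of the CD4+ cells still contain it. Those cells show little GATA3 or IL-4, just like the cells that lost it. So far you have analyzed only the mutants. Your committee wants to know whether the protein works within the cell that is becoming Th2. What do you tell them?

The detail to catch is that IL-4 is both the product of this response and its inducer. Your intact cells, the Cre escapers, are surrounded by cells that may be unable to make it. They could be perfectly capable and never get enough signal. Both populations would then fail even if the protein were essential inside each cell.

So begin with separate control mice given the same challenge. If your escapers match them, the escapers are useful controls. If they fall short, their similarity to deleted cells is inconclusive. Genotype some sorted escapers too, since they may have lost an allele or retained protein after deletion.

Now comes the experiment that decides it. You need to put mutant cells amid a working response. Irradiate CD45.1 hosts and give them half CD45.2 mutant marrow and half CD45.1/CD45.2 control marrow. The expected competent fraction is one minus the mutant share times the deletion efficiency. One minus 0.5 times 0.75 takes you from a quarter to over 60%. Wait at least eight weeks, then challenge.

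Gate live single CD4+ T cells, separate the donors, and discard host cells. Keep your protein stain, because escapers dilute the mutant phenotype. Record each donor's GATA3+ IL-4+ frequency. Also take the GATA3-high to GATA3-low ratio to assess differentiation, and IL-4 within each gate to assess output.

Look at the control donor first. Does it respond robustly, ideally as well as in control-only chimeras? Everything rests on that. If both donors fail, you have no answer yet, and you should lower the mutant share.

Then run a paired test within mice. Mutants that lag beside responding controls have an intrinsic defect. If both do well, the original trouble was probably environmental.

Could you just polarize cells in a dish? Added IL-4 might bypass the very requirement you are seeking. Do remember that the evidence for this escaper effect is narrow, and IL-4 shortage is inferred. Your own control animals will show whether your escapers are affected.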